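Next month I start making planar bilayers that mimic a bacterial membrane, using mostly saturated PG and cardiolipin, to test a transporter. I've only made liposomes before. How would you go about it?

I'd change the lipids first. Saturated PG and cardiolipin are mostly gel phase at room temperature (DPPG melts at 41 °C) and may not dissolve in decane, so they form planar bilayers poorly. Start with POPE/POPG/tetraoleoyl cardiolipin at 70:20:10, or POPG/cardiolipin at 70:30 for a more fragile Gram-positive mimic. If saturation matters, diphytanoyl lipids stay fluid. If you need straight chains, use folded bilayers above the mixture's transition temperature, provided your protein tolerates it. For a minor insoluble component, try drying an aqueous suspension of the mixture over the aperture, rehydrating, clearing the hole and resealing with plain decane. This suits 20% saturated PS, but may not suit your lipids, so compare it with folded bilayers.

For the fluid mixtures, dry the lipids under nitrogen and redissolve in decane at 20 mg/mL. Pretreat a 100 to 200 µm aperture, let it dry, then add 150 mM KCl, 10 mM HEPES, pH 7.4, to both sides and connect Ag/AgCl electrodes through agar bridges. Paint across the hole and wait for about 0.4 µF/cm² and over 10 GΩ. Keep divalent cations low, since they destabilise cardiolipin bilayers. Practise with gramicidin in a separate cup, as it's hard to wash out.

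Add a few microlitres of proteoliposomes to one side, raise that side to about 500 mM KCl, and stir to drive fusion. Run protein-free controls too.

Check the expected signal before starting. At 100 charges per second, you need about 60,000 transporters for 1 pA. Unless yours has a channel-like conductance, solid-supported membrane electrophysiology is the better bet, or liposome uptake assays if it's electroneutral.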